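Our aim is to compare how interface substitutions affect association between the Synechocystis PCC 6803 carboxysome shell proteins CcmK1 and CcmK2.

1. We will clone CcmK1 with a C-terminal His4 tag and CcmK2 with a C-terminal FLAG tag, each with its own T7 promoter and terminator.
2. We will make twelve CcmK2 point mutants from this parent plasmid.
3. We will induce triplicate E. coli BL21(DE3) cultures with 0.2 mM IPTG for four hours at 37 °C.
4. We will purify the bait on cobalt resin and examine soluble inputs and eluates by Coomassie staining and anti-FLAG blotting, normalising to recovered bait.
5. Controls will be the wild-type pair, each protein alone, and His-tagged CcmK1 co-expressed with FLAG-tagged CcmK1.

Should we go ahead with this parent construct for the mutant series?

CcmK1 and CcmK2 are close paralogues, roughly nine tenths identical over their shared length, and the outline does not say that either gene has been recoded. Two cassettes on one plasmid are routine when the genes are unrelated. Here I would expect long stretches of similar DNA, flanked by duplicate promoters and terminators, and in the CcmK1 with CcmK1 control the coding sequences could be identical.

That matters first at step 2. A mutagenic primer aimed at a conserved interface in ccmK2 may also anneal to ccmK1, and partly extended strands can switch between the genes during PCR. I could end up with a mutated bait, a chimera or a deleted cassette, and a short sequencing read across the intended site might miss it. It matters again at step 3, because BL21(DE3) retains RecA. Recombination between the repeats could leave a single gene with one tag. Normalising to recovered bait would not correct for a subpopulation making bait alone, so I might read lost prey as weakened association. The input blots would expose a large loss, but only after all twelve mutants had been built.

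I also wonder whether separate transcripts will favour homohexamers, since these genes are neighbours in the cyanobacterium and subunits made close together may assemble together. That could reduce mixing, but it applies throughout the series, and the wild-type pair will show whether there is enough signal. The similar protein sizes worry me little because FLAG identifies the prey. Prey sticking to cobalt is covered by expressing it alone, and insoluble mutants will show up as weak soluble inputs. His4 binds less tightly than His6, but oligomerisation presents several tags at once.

Do the DNA worries justify a different parent? They would if errors could pass unseen or deletions could take over a culture. However, sequencing each whole plasmid will catch mispriming and chimeras before expression. Recombination should be rare in short cultures, and a substantial loss would show in the inputs or as disagreement among triplicates.

The tags are the other feature that every mutant inherits. Their position would matter if a subunit were clipped or made insoluble by its tag, or if the tag obstructed the interface, because a weak starting signal would leave little room to compare mutants. Here both tags are short and sit on flexible tails that project from the face of the hexamer. These near-identical paralogues should mix readily, and the wild-type pair can be read directly against the tagged CcmK1 pair.

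I would go ahead with this parent, keeping both C-terminal tags, and make the twelve mutants with the planned controls, sequencing each plasmid before use.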